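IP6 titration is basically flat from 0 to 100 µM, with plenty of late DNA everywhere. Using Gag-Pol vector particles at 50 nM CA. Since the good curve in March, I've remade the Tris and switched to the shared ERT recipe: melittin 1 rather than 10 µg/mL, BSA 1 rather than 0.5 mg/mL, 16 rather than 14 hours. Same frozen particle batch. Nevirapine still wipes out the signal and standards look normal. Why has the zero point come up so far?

The tenfold drop in melittin is the likeliest cause, and the extra BSA may bind some of what remains. At 50 nM CA, doses below roughly 2.5 µg/mL can support late DNA synthesis without added IP6, possibly because incompletely stripped membrane keeps the core stable. Nevirapine sensitivity confirms real synthesis, and two extra hours shouldn't flatten the curve.

The threshold may vary with melittin lot and prep, so run 1, 3 and 10 µg/mL melittin from a fresh aliquot with 0 and 40 µM IP6, alongside the exact March recipe. If the zero point falls as melittin rises while yield with IP6 holds, return to 10 µg/mL and 0.5 mg/mL BSA.

If only the March recipe works, check whether the shared one has much higher rNTPs or dNTPs, which can also stabilize capsids, though around 1.65 mM total rNTPs shouldn't remove the IP6 requirement. If neither works, remake the Tris and nucleotide mix in fresh plasticware to exclude IP6 carryover.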